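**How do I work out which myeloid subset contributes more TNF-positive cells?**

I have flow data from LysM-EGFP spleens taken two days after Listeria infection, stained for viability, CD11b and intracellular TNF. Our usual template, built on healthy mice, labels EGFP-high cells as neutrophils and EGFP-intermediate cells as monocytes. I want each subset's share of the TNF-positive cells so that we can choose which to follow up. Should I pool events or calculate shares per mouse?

**Best answer:** Calculate them per mouse, but replace those gates first. In established splenic Listeria infection, neutrophils and inflammatory monocytes have largely overlapping EGFP levels. If monocytes brighten, your template credits their TNF to neutrophils. If neutrophils dim, it does the reverse. Either error could send you after the wrong subset.

Stain matched infected and uninfected samples with Ly6G and Ly6C added, keeping processing and settings identical. Within CD11b-positive cells, define neutrophils as Ly6G-positive and Ly6C-intermediate, and monocytes as Ly6G-negative and Ly6C-high. Then divide each subset's TNF-positive count by the total TNF-positive CD11b-positive count.

Evidence on the timing and extent of the EGFP convergence is limited, so check it in these samples. Divide the neutrophil median EGFP by the monocyte median and overlay their histograms. Expect a severalfold ratio in controls and a ratio approaching one after infection.

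If the histograms overlap substantially, your existing files support only a pooled result for TNF-positive myelomonocytic cells. Choose your follow-up subset from the new staining.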